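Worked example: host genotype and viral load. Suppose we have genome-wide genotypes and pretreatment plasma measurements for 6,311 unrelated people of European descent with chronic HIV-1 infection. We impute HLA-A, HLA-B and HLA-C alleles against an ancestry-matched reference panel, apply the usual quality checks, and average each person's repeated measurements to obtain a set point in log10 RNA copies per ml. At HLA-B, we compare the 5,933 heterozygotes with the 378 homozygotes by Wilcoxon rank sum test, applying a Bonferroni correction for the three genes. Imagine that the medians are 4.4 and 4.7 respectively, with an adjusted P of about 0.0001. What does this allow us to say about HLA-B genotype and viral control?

HLA-B heterozygosity is associated with better control of HIV-1 in this population. The median set point is 0.3 log10 lower in heterozygotes, which is a twofold difference, or about 25,000 copies per ml against 50,000.

Heterozygotes outnumber homozygotes by nearly sixteen to one, so it is natural to ask whether the imbalance could produce the difference. The rank sum test builds both group sizes into its null distribution. If genotype were unrelated to viral load, the 378 homozygotes would be a random draw from the 6,311 ranks, as likely to fall low as high. A smaller group has a less precise median, but its size does not push that median upwards.

Unequal numbers can distort the P value when the groups also have very different spreads, but nothing here suggests that, and the precision is ample. Assuming a standard deviation of roughly 0.8 log10, the standard error of the difference in medians is roughly 0.05, so the observed gap is several times the sampling noise. The comparison is about as precise as a balanced study with 700 people per group. The imbalance is simply what we expect at a gene with so many alleles, and discarding heterozygotes to equalise the groups would only lose information.

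The rest of the design supports the reading. Pretreatment measurements exclude drug effects, averaging reduces variation between visits, studying unrelated people of similar ancestry limits confounding, and the P value already allows for testing three genes.

The direction also makes biological sense. Two different HLA-B molecules can present a wider range of viral peptides to cytotoxic T cells, and two different alleles give a greater chance of carrying a protective one. Either route could contribute to the result, which is a heterozygote advantage at HLA-B amounting to about half the median viral load.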